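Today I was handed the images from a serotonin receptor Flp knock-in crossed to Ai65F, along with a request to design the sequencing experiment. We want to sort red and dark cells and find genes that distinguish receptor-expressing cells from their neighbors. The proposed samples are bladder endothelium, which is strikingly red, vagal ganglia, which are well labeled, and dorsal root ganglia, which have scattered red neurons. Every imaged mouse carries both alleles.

The comparison only works if red means expressing and dark means not expressing. My biggest doubt is the bladder. Ai65F has its own promoter and can light up bladder, gut and tracheal vessels with no Flp present. I could spend the budget profiling background, so that sample goes on hold.

First, I need reporter-only mice, imaged in the bladder and both kinds of ganglia. I will match reporter dosage, staining and exposure. A dark ganglion would tell me nothing about bladder vessels.

Second, I will compare genotypes one cell type at a time, since bladder nerves could need Flp while adjacent vessels do not. Support for this vascular background is thin and its cause is unknown. If my control vessels are dark, I will follow up the endothelium as driver-dependent.

Third, anything red in both genotypes comes off the sorting plan, with a note that it was labeled without Flp. Establishing receptor expression there would take something independent, such as in situ hybridization.

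Fourth, I will entertain embryonic expression only where the label needs Flp. Red cells without adult transcript could otherwise simply reflect leak.

Fifth, I need a pilot in each tissue, testing red and dark cells with a selective agonist. Red responders divided by all red cells gives predictive value. Red responders divided by all responders gives sensitivity. The vagal result cannot stand in for the spinal one, where most responders might be dark and would end up in my supposedly negative pool.

Sixth, if spinal labeling remains sparse, I will repeat the assay in intact ganglia to exclude a culture effect and try a second reporter. Sparse label again would point to the driver. Making it homozygous might help, but that is untested.

I will book sorting only for populations that pass, and propose classifying the others by single-cell transcripts.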